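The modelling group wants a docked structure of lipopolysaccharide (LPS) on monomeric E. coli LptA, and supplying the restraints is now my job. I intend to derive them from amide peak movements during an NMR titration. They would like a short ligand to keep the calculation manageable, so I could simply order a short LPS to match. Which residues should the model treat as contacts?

Computational convenience shouldn't choose my reagent. Short, rough LPS can show no binding even in detergent, leaving me without restraints. Purified smooth LPS, with its O-antigen, produces small but mappable shifts in this protein at 0.8 mg/mL.

I'll take a reference spectrum, add 0.1 mg/mL, and divide peak heights by their reference values before every increase. Some proteins that bind sugars or membranes lose signals throughout a domain, which would be too coarse for docking.

Why might the longer form help? The O-antigen could disperse LPS and leave more accessible, but that is a hypothesis. Smooth LPS still aggregates, and smaller particles need not mean more free monomer. Core or lipid A differences, weak sugar contacts or masking by detergent could also account for the contrast, and an advantage under matched conditions isn't established.

That leaves my starting reagent unchanged, but it means I can't tie the restraints specifically to lipid A. I'll titrate smooth LPS to 0.8 mg/mL while intensities hold, then submit clustered shifts above two standard deviations as ambiguous restraints.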